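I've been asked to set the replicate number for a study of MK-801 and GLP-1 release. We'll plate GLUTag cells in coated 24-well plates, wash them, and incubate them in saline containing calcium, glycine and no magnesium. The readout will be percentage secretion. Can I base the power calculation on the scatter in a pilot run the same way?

This puts an adherent layer through a change of conditions, and if part came loose, my scatter would partly describe damage. I'm reminded of tumour cells tearing a gelatin coating, leaving gaps that get scored as digestion.

For that kind of trouble, the layer has to be vulnerable to the treatment. Primary gut crypts are: they can detach rapidly without Mg²⁺, shrinking the lysate and exaggerating secretion. Mine, however, are GLUTag cells, which tolerate this buffer with normal viability and basal release.

So I'll leave Mg²⁺ out to unblock the channel, run the pilot on several independent passages, and calculate replicates from the variation in the drug-minus-vehicle difference between them.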